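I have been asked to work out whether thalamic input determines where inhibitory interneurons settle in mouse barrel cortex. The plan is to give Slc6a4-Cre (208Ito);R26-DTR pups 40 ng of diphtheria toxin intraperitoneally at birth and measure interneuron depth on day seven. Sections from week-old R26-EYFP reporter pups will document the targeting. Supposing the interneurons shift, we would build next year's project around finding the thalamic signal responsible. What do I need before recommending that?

My recommendation depends on knowing what we remove, and week-old reporter sections will understate it. Layer 6 glows faintly in newborns and is dark by day seven, yet this treatment costs it roughly half its Tbr1-positive neurons. Displaced interneurons could be responding to that.

So I need reporter sections from birth too. Anything labeled at either age gets counted after ablation, using 850 μm strips in cortex. I will express each population as 100 × ablated count / control count, with injected Cre-negative littermates as controls. Wherever there is an unintended deficit, I will stain newborn tissue for the receptor.

Then I have to separate the two lesions. Electroporating the receptor into the thalamus at embryonic day 11.5 and dosing at birth should tell me whether interneurons move the same way without the driver. Transfection is too variable for comparing how far they move. Bench experience suggests that cortical electroporation at that age can remove layer 6 neurons alone, though I would trust a negative result only with comparable depletion.

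I will recommend holding the search for a thalamic signal until those comparisons are in.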